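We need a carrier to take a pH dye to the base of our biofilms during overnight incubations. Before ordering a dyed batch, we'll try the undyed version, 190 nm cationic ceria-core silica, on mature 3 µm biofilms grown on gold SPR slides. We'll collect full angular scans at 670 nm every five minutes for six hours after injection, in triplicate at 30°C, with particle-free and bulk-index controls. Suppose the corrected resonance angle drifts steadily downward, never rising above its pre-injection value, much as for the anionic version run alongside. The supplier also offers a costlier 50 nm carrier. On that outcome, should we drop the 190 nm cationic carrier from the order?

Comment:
We should start with what the resonance angle senses. At 670 nm the evanescent field reaches only a couple of hundred nanometres above the gold, so it samples just the base of a 3 µm biofilm. Silica and ceria both have higher refractive indices than wet biomass, and their arrival should raise the angle if everything else stays put. It is also plausible that 190 nm cationic particles would stick in the anionic upper matrix, which makes dropping them tempting.

Could the decline be ordinary drift? Temperature, the injected medium and the biofilm's own ageing are covered by our particle-free and bulk-index corrections. Could we be tracking the wrong feature? A film this thick may support a waveguide mode near the critical angle, but full scans let us distinguish that from the plasmon minimum. Neither worries us much.

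What we cannot dismiss is the direction of the change. Particles that simply stayed on top would leave the corrected angle roughly flat. A steady fall suggests that adding them makes the base lose material, through swelling, matrix loosening or cells lifting from the gold. That could be triggered from above, or by particles working their way down. We measure only the sum of particles gained and biomass lost, so a useful amount of carrier could arrive without the angle ever rising. The anionic trace does not settle this, since we have no independent knowledge of where those particles go. Six hours also leaves much of an overnight incubation unobserved.

We are confident that this outcome would leave delivery undecided, although exclusion remains a real risk. We will keep the 190 nm carrier as a candidate and hold the dyed order while we incubate the same slides overnight, then fix them for cross-sectional electron microscopy, where the dense ceria cores should stand out. Cores at the base of a still-attached biofilm would justify ordering it, while cores confined to the top, or a detached film, would justify dropping it.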